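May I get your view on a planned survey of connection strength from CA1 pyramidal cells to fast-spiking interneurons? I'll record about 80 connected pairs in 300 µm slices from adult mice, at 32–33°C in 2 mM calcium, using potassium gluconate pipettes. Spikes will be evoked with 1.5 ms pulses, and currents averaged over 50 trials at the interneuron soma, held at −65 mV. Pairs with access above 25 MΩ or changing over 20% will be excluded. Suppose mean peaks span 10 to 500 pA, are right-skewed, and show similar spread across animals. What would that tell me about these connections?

Let's draw two identical synapses, one near the soma and one far out on a dendrite. The distant one gives us a smaller, slower current because our somatic clamp doesn't control the whole tree. Could location explain the spread? We have a fiftyfold range, so we would need to lose 98% of a 500 pA response to see 10 pA. For local inputs that survive in a slice, mostly within a couple of hundred micrometres of the soma, a rough expectation is a two- to fourfold difference in attenuation. That can reorder individual connections, but falls far short of fiftyfold. We can also plot amplitude against rise time, since dominant filtering would make the small responses consistently slow.

Now let's add the pipette. Access resistance up to 25 MΩ blunts these fast currents, especially without compensation. But differences among accepted recordings should contribute roughly twofold at most, and poor clamp tends to trim the largest responses. Even combined with location, that is unlikely to generate our range. Meanwhile, averaging 50 trials, including failures, makes release fluctuations small relative to the differences between pairs, and seeing similar spread across animals argues against a few unusual preparations.

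So we would conclude that these connections really do differ widely in strength, with many weak or moderate ones and a minority that are very strong. We should describe this as unitary strength measured at the soma, among detectable connections preserved in slices under these conditions. Location contributes, but much of the spread probably reflects the number of release sites, release probability and quantal size. Separating those would take quantal analysis and anatomy, while the survey as planned establishes the heterogeneity itself.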